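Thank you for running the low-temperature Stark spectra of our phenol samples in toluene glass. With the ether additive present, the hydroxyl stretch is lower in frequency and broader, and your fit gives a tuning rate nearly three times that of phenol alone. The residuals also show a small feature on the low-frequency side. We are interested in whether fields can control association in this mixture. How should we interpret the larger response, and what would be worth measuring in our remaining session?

The larger response most likely comes from phenol hydrogen-bonded to ether, which makes the OH stretch more anharmonic and field-sensitive. It does not demonstrate field-controlled association, because the glass largely freezes diffusion. The residual could be a second complex geometry, phenol aggregates or an inadequate single-band fit.

I would prioritize these measurements:

- Run two more ether concentrations, fitting absorption and Stark spectra together with separate tuning rates for ether-bound and toluene-solvated phenol.
- Dilute phenol threefold at fixed ether, which should preferentially suppress aggregates.
- Record three field strengths. Ordinary Stark signals scale with field squared, although small population changes can too, so also look for intensity transfer between bands.

Testing association directly would need a fluid sample, or cooling with and without a DC field and comparing the trapped populations.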